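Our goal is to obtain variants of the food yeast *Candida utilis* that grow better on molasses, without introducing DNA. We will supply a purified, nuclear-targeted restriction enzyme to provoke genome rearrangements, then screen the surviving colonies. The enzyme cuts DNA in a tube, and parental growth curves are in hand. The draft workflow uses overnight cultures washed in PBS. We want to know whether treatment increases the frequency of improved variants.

The overnight cultures in PBS are the weak point, because poor delivery could make a useful enzyme appear ineffective. With the cell-penetrating peptide reagent Xfect, young cultures in salt-free MES can acquire upward of twice the reporter activity obtained by the standard PBS procedure. Removing the wall is the obvious remedy, but it offers no demonstrated gain even for 465 kDa β-galactosidase, and it weakens the cells we need to form colonies. We will work with intact cells.

1. We will dilute cultures into YPD and regrow them to early log phase, below OD600 1.
2. Cells will be washed and brought to about 4 × 10⁷ per mL in 10 mM MES, pH 6.0, containing no added salt.
3. Protein will stand with Xfect for 30 minutes at room temperature, then with cells for 60 minutes at 30°C, followed by a PBS wash.
4. Because these conditions rest on one strain, we will first deliver 4–5 µg of β-galactosidase in MES and PBS at early and mid-log phase. Controls will include protein without peptide and free enzyme in each buffer.
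5. Reporter samples will be treated with 1% trypsin in PBS for five minutes at 37°C, washed, lysed and assayed with ONPG. We will convert OD420/(minutes × assay volume in mL × OD600) using a standard curve.
6. Other reporter samples will pass briefly through 50 mM citrate, pH 4.0, and straight back into PBS. With a nonsaturating amount of permeant fluorogenic substrate, interior signal should outlast the rim.
7. Under the best condition, we will titrate the restriction enzyme around 50 µg per reaction. Washed cells will recover in YPD for 30 minutes at 30°C before plating.
8. We will compare the fraction of screened colonies showing heritable improvement with the fractions in enzyme-only and peptide-only controls.

Uptake does not establish escape from endosomes, so we will also look for rearrangements at the enzyme's recognition sites. Without that evidence of nuclear activity, a negative screen will be reported as inconclusive.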